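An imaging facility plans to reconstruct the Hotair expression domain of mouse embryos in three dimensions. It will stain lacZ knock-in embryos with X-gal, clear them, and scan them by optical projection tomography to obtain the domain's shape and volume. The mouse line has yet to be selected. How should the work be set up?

Each reconstructed voxel records absorption by dye. Dye requires enzyme from the inserted lacZ, whereas a knockout phenotype requires only disruption of Hotair. Hence the phenotype cannot certify the image, whatever the scanner. Indeed, the 2.3 kb exon 1 replacement alters tail vertebrae yet fails to report.

It follows that allele choice comes first. Adopt the whole 0.43 kb exon 2 design, which reports faithfully in embryos. Stain heterozygotes near day 12.5 with wild-type and proven lacZ controls, confirm agreement with endogenous RNA, and then scan.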